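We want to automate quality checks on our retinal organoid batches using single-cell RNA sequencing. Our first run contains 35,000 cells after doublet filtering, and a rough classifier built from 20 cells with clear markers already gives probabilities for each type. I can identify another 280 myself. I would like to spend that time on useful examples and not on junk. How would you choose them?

Convert each cell's probabilities to entropy, H = −Σ p log₂ p. Identify the ten highest-scoring unlabeled cells, rebuild the classifier, and do this 28 times, replacing any junk you spot with the next candidate. Don't try to avoid junk by settling near the 75th percentile. With doublets already gone, that is likely to leave you worse off than random picks, while the highest scorers should improve on them. Immature organoid cells can be hard to name reliably, which makes this less certain, so check against random picks on an annotated batch if you can.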